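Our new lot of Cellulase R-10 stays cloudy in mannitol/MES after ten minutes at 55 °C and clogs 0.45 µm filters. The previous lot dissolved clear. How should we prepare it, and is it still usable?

It is probably still usable. Cellulase R-10 is a crude preparation, and the amount of insoluble material varies between lots, so cloudiness alone does not mean lost activity.

Sprinkle the powder into mannitol/MES at pH 5.7, typically to 1 to 1.5%, and stir gently for 20 to 30 minutes at room temperature. Give it the usual ten minutes at 55 °C, checking the bath temperature, but do not heat longer or hotter to clear it, because that costs activity. Cool before adding calcium chloride and BSA. Then spin at 4,000 to 10,000 g for ten minutes and filter the supernatant through a 0.45 µm PES or cellulose acetate membrane. The enzyme is soluble, so little should be lost with the pellet. If it still clogs, use a glass-fibre prefilter. Finish with 0.22 µm if you need sterility.

Before an important experiment, digest equal amounts of the same leaves with each lot, or compare against your usual results, scoring yield and viability. If release is slow but the cells are healthy, raise the enzyme concentration by about a third or digest an hour longer. If yield stays poor, the cells die, or the powder arrived damp or caked, ask the supplier for a replacement. Once a lot works well, reserve more of it.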